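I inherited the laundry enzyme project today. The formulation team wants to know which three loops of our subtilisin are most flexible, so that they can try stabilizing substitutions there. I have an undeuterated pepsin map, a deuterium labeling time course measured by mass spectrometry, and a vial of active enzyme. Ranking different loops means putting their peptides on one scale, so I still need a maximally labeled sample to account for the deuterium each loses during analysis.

I must block the active site before the enzyme meets denaturant. Going straight into guanidine could let molecules that are still active digest those already unfolded. The damaged regions would lose their back-exchange corrections, and the best loop could drop out of my ranking. No change to the quench or pepsin step would restore it.

I will start with a 13-fold molar excess of a tight-binding inhibitor for 30 minutes at 25 °C, then confirm inhibition by activity assay. That dose comes from native binding work on another enzyme, so it may need adjusting. A second tube gets enzyme and solvent alone. A covalent inhibitor can hide the catalytic peptide by changing its mass, and this tube will supply that peptide if it survives.

I will dilute both into deuterated buffer with reductant and 6 M deuterated guanidine, at the deuterium fraction of the time course. After about three hours at 25 °C, I will quench and analyze them like the samples, at pH 2.5 with 2 M guanidine and 20 mM DTT.

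The evidence for this problem is qualitative and limited to one enzyme, so I need to compare both tubes' peptide intensities with my map. Subtilisin cuts broadly, so I will consider its secondary preferences too. Losses that contain target residues and are rescued by inhibitor indicate self-cleavage. Losses in both tubes suggest incomplete inhibition, aggregation or altered digestion. An undeuterated mock, searched without cleavage restrictions, could reveal new termini. Shared peptides should have matching centroids.

Then I will calculate percent uptake as 100 × (m − m0)/(mFD − m0), using the labeled, undeuterated and fully deuterated centroids, respectively, for m, m0 and mFD. Vulnerable peptides take mFD from the inhibited tube. Anything without a usable control gets reported as uncorrected uptake, separately from the loop ranking.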